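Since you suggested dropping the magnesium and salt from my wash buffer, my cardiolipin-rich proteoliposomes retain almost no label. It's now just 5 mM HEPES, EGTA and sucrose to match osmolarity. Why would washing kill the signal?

My suggestion was the likely cause, sorry. Cardiolipin's negative headgroups need counter-charges, and with EGTA but no magnesium or salt, the membranes may destabilise and release their label. Sucrose only replaces the osmolarity.

If you collect on nitrocellulose, the vesicles could also be passing through. Both are negatively charged, and magnesium and salt screen that repulsion.

Go back to your original wash, ice cold. If chloride is a concern, try 50 to 100 mM potassium gluconate with 2 mM magnesium sulfate, reducing the sucrose accordingly. EGTA can stay, but keep about 1.5 mM free magnesium throughout, including in column buffers. Also check the osmolarity against their internal buffer and include a transport inhibitor if available.

Leakage isn't certain, so split one loaded batch between the old wash, the new wash and Sephadex G-50 columns in the new buffer with and without magnesium. Good counts in both void volumes implicate filter retention, and the column becomes your magnesium-free alternative. Good counts only with magnesium suggest leakage.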